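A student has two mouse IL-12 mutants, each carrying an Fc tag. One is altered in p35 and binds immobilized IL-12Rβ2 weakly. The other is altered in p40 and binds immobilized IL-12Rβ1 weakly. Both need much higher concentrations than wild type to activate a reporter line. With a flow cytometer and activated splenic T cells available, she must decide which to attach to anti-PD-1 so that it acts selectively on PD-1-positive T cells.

**1. Do her measurements show which mutant the antibody will restore?**

No, because she has not measured binding to cells with the complete receptor. IL-12 probably attaches through p40 and IL-12Rβ1, after which p35 recruits IL-12Rβ2 to signal. An antibody can substitute for attachment. A p35 mutant may bind isolated IL-12Rβ2 poorly while remaining well attached to cells, leaving little for a second anchor to contribute. That retained binding may also draw drug onto the wrong cells.

**2. What should decide her choice?**

She should titrate both mutants and wild type on cells bearing both chains, starting with 10 pM to 1 µM and adjusting until wild type saturates. Anti-PD-1 must be absent because it would dominate binding. She detects Fc by flow cytometry, subtracts the signal on receptor-negative cells, and confirms the pattern on her activated T cells.

The mutant to advance has greatly reduced cell binding but still signals at high concentrations. The p40 mutant is the likelier candidate. Her single-chain data serve only to locate each defect.

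**3. How can she establish that the choice works?**

The mechanism is inferred from few designs, and milder p35 mutations could differ, so she needs a direct test. She makes matched anti-PD-1 and irrelevant-antibody fusions and titrates them on reporters with and without PD-1, covering both wild-type and untargeted mutant potency. Rescue equals EC50(control fusion) / EC50(targeted fusion). Retained cell binding should give a value near one. Otherwise the value must be measured, since fold attenuation does not predict it. Rescue should vanish without PD-1 and shrink as free blocking antibody increases.

Next she mixes equal numbers of dye-labeled PD-1-positive and unlabeled PD-1-knockout activated T cells. After 30 minutes of treatment, the targeted fusion should lift phospho-STAT4 above the control fusion only in labeled cells. Finally, she counts PD-1 and IL-12 receptors with calibration beads and saturating antibodies, checking that the reporters' ratio resembles that of tumor-infiltrating T cells.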